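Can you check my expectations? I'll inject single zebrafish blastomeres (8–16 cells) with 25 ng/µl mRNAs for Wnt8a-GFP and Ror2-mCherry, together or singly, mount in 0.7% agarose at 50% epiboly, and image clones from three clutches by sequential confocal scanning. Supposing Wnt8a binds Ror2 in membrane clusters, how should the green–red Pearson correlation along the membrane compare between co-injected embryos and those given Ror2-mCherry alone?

The obvious expectation is a higher correlation in co-injected embryos. If Wnt8a binds Ror2 in clusters, green and red intensities will rise and fall together along the membrane, giving a clearly positive Pearson coefficient. With Ror2-mCherry alone, the green channel contains only detector noise and faint autofluorescence, which should bear little relation to the red pattern, so the coefficient should sit near zero.

One thing that might undo this is the fusions clustering through their tags or through overexpression. For the tags to create the correlation, GFP and mCherry would need an appreciable affinity for each other. However, mCherry is monomeric, and GFP's weak tendency to dimerise is with itself. In the usual design, with mCherry on Ror2's cytoplasmic tail and GFP on the secreted ligand, the tags are also on opposite sides of the membrane. Your dose is modest, at roughly 25 pg of each mRNA if you inject about a nanolitre. Some shared variation could come from crowding or membrane folds, but that would add to the positive correlation in co-injected embryos, and it cannot create a matching green signal in embryos with no GFP. Given the binding you are supposing, it would neither erase nor reverse the difference.

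The imaging suits the comparison. Sequential scanning keeps crosstalk low, co-injection puts both mRNAs in the same clone, and the roughly four hours to 50% epiboly allow enough of both proteins to be made and mature. Use the same settings and membrane selection for each group, and compare values per embryo across the three clutches.

Your expectation holds: co-injected embryos should show a clearly positive green–red correlation along the membrane, well above the near-zero value with Ror2-mCherry alone.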